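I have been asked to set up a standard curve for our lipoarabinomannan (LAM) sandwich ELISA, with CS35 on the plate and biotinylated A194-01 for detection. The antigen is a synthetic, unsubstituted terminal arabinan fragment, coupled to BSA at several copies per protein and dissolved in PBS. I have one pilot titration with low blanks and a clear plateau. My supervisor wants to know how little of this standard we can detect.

Does the antigen need any preparation? With culture-derived LAM, I would use mild base first, because succinate and other esters probably hide many of the termini that these antibodies bind. This standard, though, is synthetic and unsubstituted. Its termini have no esters to remove, so base would uncover nothing and could damage the carrier protein.

I will use it as supplied, run replicate twofold dilutions alongside blanks, and fit the curve. The detection limit I report will be the concentration corresponding to the blank mean plus three standard deviations.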